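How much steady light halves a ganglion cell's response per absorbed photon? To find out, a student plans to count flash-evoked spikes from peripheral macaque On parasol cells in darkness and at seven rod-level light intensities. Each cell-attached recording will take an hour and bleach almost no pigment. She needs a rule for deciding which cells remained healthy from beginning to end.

A valid control must read the same whenever the cell is healthy. Model the evoked count as R = gf − d, with underlying gain g, flash strength f and circuit suppression d. Measured gain is then g − d/f.

In darkness, d is positive, making gain submaximal and flash dependent. Earlier illumination apparently shrinks d, so a healthy cell retested in darkness can seem unstable. Near 0.05 isomerizations per rod per second, d essentially vanishes and R/f = g.

She should therefore record darkness first, then revisit that dim background throughout, rejecting stretches where its gain shifts persistently.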